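What else answers to your marker? PCR primers regarded as specific for the diatom Pseudo-nitzschia also amplify a diatom of another genus in Arctic water. Its product is of a plausible size, so anyone counting all the peaks records a species too many.

Likewise, an antibody against CD4, given to remove a mouse's helper T cells, can itself slow the myeloma MOPC315, probably because that tumour also carries CD4. Protective T cells can then seem unnecessary. Both methods assume an exclusivity that a new setting may not honour.

Consider this request to our histology service.

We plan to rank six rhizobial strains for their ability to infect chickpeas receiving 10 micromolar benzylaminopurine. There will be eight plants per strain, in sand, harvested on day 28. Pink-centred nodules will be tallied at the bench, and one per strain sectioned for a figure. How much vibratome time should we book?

The booking depends on a lone identifier holding good in hormone-treated material, where unrelated structures may share it and join the tally. Colour corresponds to the primers or antibody, and the unintended match is the cytokinin-induced pseudonodule. As with the diatoms, the error adds to a count, so a strain that barely infects could look competent.

Mature chickpea pseudonodules can be pink-centred and have peripheral vascular bundles with no rhizobia inside. Please therefore book time for material from all 48 plants, plus uninoculated hormone-treated and inoculated solvent-treated references. We cut central sections at 100 micrometres in 3% agarose, stain with 0.05% toluidine blue at pH 4.4, and score infection from large central cells with dark purple contents. To shorten the job, count all structures and bring a random sample from each plant, regardless of colour. Multiply each plant's total by its own infected fraction, and rank the strains on that.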